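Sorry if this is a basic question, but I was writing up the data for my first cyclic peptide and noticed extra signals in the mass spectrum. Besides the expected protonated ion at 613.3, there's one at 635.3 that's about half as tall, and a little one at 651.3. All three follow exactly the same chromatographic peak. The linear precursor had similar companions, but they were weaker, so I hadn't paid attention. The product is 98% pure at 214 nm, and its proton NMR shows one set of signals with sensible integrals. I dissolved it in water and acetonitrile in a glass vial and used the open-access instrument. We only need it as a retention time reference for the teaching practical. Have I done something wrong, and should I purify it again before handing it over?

You've done nothing wrong, and there's no need to purify it again. The signals at 635.3 and 651.3 are the sodium and potassium adducts of your peptide. They sit 22 and 38 mass units above the protonated ion because the molecule has picked up a metal ion instead of a proton. They form during electrospray, which is why all three follow exactly the same chromatographic peak.

Traces of both metals come from glass vials, solvents and other people's samples on a shared instrument. Cyclic peptides often show stronger adducts than their linear precursors because the ring can hold a metal ion between several carbonyl oxygens. If cyclization used up the free amine, you've also removed a favoured site for protonation. The peak heights reflect how readily each ion forms, so a sodium signal half as tall doesn't mean there is much salt in your solid.

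Your HPLC and NMR results are the better guides to purity, and 98% with one clean set of signals is ample for a retention time reference. In the write-up, list the three ions as [M+H]+, [M+Na]+ and [M+K]+, with calculated and found values. Together they actually strengthen your assignment, since all point to a neutral mass of about 612.3. If you ever want a tidier spectrum, a polypropylene vial and fresh LC-MS grade solvents containing 0.1% formic acid usually help.

Go ahead and hand it over, ideally as a few dry aliquots for the freezer. Include the chromatogram and a note of the column, gradient, flow rate and mobile phase additive, and suggest one injection on the teaching instrument beforehand, since retention times shift between systems.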